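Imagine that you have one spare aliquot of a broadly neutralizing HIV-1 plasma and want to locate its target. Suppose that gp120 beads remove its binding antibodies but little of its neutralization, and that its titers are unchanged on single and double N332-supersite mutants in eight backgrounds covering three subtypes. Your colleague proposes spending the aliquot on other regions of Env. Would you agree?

Most of you would try the apex or gp41 next, and here you would be right. That move goes wrong when weak depletion is your only evidence against N332, since some broad plasmas needing those glycans are poorly adsorbed by gp120. Different labs see different amounts of this, which is why you check your sample with knockouts. But look at what you were given: unchanged titers in eight backgrounds. The site has been tested directly. Spend the aliquot on the apex, the gp120-gp41 interface and the membrane-proximal external region.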